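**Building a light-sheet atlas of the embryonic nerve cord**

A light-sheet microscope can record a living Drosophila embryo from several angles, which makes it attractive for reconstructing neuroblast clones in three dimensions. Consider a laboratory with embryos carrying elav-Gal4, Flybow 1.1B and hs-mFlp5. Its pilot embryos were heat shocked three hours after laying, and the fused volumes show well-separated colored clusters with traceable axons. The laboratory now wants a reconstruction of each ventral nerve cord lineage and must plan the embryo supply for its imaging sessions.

Every pilot embryo was shocked at the same early age, hours before the last neuroblasts delaminate. That would suffice if neuroectodermal cells switched color and passed it on. Recombination, however, appears to occur once a neuroblast has delaminated, often after its first division. An early pulse therefore undersamples about a fifth of the lineages, whatever the microscope: NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4.

The remedy is to prepare two cohorts from one-hour egg collections at 25°C and shock each once. Treat the first at stages 5–8, about 2.5–3.5 hours after laying, and the second at stage 11, about 6–7 hours after laying. Reconstruct early lineages from the first cohort, because by stage 11 they have already produced several progeny. Use the second for late lineages.

Begin with 28 minutes in a 37°C bath on sealed agar plates, and adjust the duration until clones are separable. Then cool to 14.5°C to limit further recombination. The early cohort stays there for 16–18 hours before 5.5 hours at 25°C, and the late cohort stays for 20 hours before 2 hours at 25°C. Rewarming brightens the signal. Image live at stages 16–17, placing each clone against the default GFP in the cortex and neuropil.

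Assign identities from cluster position and axon paths, then check published dye-labeled lineages for absent cells. Even early clones may lack aCC and pCC in NB1-1, TB in NB1-2 and RP2 in NB4-2. An atlas entry that must be complete requires DiI labeling of a single neuroectodermal cell.

Keep a count by lineage and cohort, and move the pulse toward the delamination time of any scarce lineage before booking more sessions. This count is also your check on the schedule, since the recombination timing is inferred and the windows are not proven optimal. NB5-5 may elude both.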